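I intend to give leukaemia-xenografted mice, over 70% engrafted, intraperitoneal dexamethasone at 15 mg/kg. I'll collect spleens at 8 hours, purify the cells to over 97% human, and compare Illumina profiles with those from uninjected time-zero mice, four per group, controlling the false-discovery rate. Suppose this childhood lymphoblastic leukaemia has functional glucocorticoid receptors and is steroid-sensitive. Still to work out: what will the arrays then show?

Your dose should readily saturate the receptor, and eight hours allows both direct targets and early downstream changes to accumulate. One concern is that sensitive blasts might die before collection, leaving degraded RNA or unrepresentative survivors. However, steroid-induced apoptosis in these cells requires new gene expression and generally develops over a day or more, so losses at eight hours should be modest.

Your uninjected time-zero controls also differ in handling and time of day, both of which alter corticosterone. That could shift some clock and stress genes, or slightly raise baseline target expression, but it is small beside 15 mg/kg dexamethasone. A time-matched vehicle group would matter mainly for interpreting marginal changes. Under 3% mouse cells should contribute little on human probes.

You should therefore see a clear glucocorticoid response, with the groups separating and, as a rough estimate, hundreds of genes or more passing false-discovery control. Expect strong induction of FKBP5 and TSC22D3 (GILZ), probably with DDIT4, NFKBIA, TXNIP and pro-apoptotic BCL2L11 (BIM). MYC and growth-related programmes should fall, possibly along with BCL2. Four mice per group should capture the large changes, which will reflect cells heading towards arrest and apoptosis before widespread death.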